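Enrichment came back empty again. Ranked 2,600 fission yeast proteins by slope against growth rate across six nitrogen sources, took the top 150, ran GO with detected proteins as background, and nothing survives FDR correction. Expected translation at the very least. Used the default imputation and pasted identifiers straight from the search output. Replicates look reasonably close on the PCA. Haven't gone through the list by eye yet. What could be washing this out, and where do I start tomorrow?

My best bet is the identifiers, since raw search output often contains strings that GO tools silently drop. I'll start by reading the top 150 with their descriptions and checking how many the tool recognised. Plenty of ribosomal proteins would point to the lookup, and hardly any to the ranking.

1. If few identifiers mapped, I'll keep one accession per protein group, strip prefixes, remove contaminants and decoys, and convert both list and background to PomBase systematic IDs, with S. pombe selected.

2. If the list is mostly faint, patchily detected proteins, imputation is probably creating slopes by filling gaps with low values, which a tidy PCA can hide. I'll refit log2 intensities without it, requiring two measured replicates in at least five conditions, then plot the top ten.

3. If those plots slope downwards or both ways, I've sorted backwards or by absolute slope. If one nitrogen source drives them, I'll rank by signed, moderated t statistic from limma.

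If the list is sound but still gives nothing, the cutoff may be missing translation, because ribosomal proteins tend to rise steadily but modestly. I'll run fgsea on the whole ranking, using sets of 15 to 500 genes. Should ribosomal proteins show no upward shift at all, I'll check the normalisation and that each sample has the right growth rate.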